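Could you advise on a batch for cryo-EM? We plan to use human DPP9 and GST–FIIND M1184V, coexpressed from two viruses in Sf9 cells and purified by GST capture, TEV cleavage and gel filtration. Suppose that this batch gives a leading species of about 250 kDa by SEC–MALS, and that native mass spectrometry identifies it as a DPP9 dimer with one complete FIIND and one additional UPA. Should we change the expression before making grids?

No, keep the expression as it is. This pairing in Sf9 cells can run short of free UPA, giving proteins that pull down and coelute but show only the 200 kDa DPP9 dimer by SEC–MALS. Coexpressing SUMO–UPA solves that problem. Results differ between labs, however, which is why each group should check the mass and composition of its own material.

The readings you describe are that check. The heavier species survives SEC–MALS, and an independent measurement identifies the additional UPA. Whatever releases that UPA in your cultures, there is enough to build the complex, so a third virus is unnecessary.

Take the fractions corresponding to the 250 kDa species, avoiding the trailing side where free DPP9 would run. Concentrate them, spin out any aggregates, and freeze a few screening grids across a range of concentrations. Record the virus stocks, infection ratio and harvest time so that you can reproduce the batch, and keep SEC–MALS as the routine test for later ones. Go ahead and make grids from this preparation.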